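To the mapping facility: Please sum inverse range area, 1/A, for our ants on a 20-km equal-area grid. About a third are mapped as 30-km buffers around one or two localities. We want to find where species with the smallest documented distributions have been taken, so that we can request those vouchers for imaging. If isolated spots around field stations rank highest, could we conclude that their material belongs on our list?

Your score depends on the state of knowledge as well as on nature, and such scores can single out places for the wrong reason. A lone record usually understates an ant's range, so 1/A makes collecting sites look like centers of endemism. To map true endemism, we would damp it, beginning with 1/(A + 60,000 km²).

The error arises, though, only when a documented range is taken for the real one. You are asking about documented distributions themselves. An ant known from one station meets your criterion even if it lives unnoticed across half a continent. Collecting history may well produce your spots, but they would still be places where narrowly documented species are concentrated.

So yes, you could put that material on your list. We will run plain 1/A and send you the ranked cells.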